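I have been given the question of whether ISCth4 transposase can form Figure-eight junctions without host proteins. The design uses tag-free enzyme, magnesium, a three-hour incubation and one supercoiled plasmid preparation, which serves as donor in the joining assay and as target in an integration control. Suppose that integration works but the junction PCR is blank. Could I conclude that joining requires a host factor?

That argument would let success at one step vouch for the conditions at another. A positive control shows only that its own requirements are met. If two steps prefer different substrate forms, the control can pass under the very conditions that defeat the test.

Here, the shared plasmid could do just that. Successful integration would show that the protein is catalytically active, while the blank could reflect donor topology alone. I would be proposing a host factor without evidence for one.

In fact, purified ISCth4 forms detectable junctions on linearized donor and not on supercoiled donor, despite integrating more readily into supercoiled targets. Why it does so is unsettled.

Before drawing any conclusion, I will split the plasmid preparation. One part stays supercoiled, for the integration control and a donor comparison. The other gets a single backbone cut before enzyme is added, and becomes the main donor, at the same DNA concentration. Sequence-confirmed junctions from that reaction, absent when protein is omitted, would show that joining needs no added host factor.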